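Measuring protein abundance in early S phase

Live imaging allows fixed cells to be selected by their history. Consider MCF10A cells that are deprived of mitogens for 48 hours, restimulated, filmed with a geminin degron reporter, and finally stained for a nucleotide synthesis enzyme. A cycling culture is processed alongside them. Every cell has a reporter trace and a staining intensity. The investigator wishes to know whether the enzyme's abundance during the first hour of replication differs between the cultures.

The comparison depends on selecting cells at the same stage. Taking all cells within an hour of reporter onset works for the cycling culture, where APC/C-Cdh1 inactivation and the start of replication roughly coincide. In the first cycle after starvation, detectable synthesis begins about an hour after onset. The same window would therefore collect mostly cells that are not yet detectably replicating, and a difference in stage could pass for a difference in enzyme regulation.

The window must be shifted by a delay, d, determined for each culture. Parallel wells are filmed, labeled with EdU for 10–15 minutes, and fixed immediately. With onset defined exactly as in the main experiment, cells are grouped by time since onset into 20–30 minute bins, preferably exceeding 50 cells. The time at which median EdU becomes persistently higher than in reporter-low G1 cells is d.

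Cells fixed between d and d + 60 minutes after onset are then compared. This means roughly 60–120 minutes for restimulated cells and 0–60 for cycling cells. The one-hour shift has limited support and should be confirmed across replicates. Because it describes a population, some individual cells will still be misclassified.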